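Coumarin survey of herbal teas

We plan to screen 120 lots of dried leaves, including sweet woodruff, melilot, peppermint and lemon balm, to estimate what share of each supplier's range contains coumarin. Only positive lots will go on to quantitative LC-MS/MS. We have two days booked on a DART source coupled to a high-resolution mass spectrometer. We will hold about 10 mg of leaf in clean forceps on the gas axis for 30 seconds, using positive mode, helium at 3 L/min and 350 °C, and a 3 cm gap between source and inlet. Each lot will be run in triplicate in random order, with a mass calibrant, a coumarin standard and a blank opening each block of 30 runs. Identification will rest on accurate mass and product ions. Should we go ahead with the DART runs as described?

Helium at 3 L/min and 350 °C will release coumarin readily, but it will also push on the leaf and scorch it. Dried tea leaf is already brittle, and you are holding it for 30 seconds in a jet aimed at an inlet just 3 cm from the source. I would expect some pieces to curl, crumble and blow downstream. A flake of woodruff or melilot lodged in the warm inlet could release coumarin into many later runs, while accumulated debris could restrict flow and reduce sensitivity.

Clean forceps would not prevent that, and one blank per 30 runs would reveal it late. Accurate mass and product ions would not help either, because the carryover is real coumarin. Random order would spread it across the peppermint and lemon balm lots. LC-MS/MS should eventually clear those false positives, but you could end up sending it nearly everything and spending your booking cleaning the inlet. A lot missed because the sample blew away or the inlet was partly blocked is worse, since it never gets a second look.

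The heat may also form coumarin from precursors in the leaf. That worries me less, because it adds candidates which LC-MS/MS can reject, provided your supplier percentages use confirmed results. Peppermint's abundant volatiles could compete for protons and hide a trace of coumarin, which a neat standard would not reveal. Time itself is not a problem, as 360 exposures take three hours and leave reasonable room for handling.

I would go ahead with DART, but not with bare leaf in forceps. Enclose each portion in a fresh fold of fine stainless steel mesh, held at a fixed position, so that vapor passes through and fragments stay put. I am fairly confident this is worth the trouble, although how much the leaves shed will depend on their cut. Record a short empty-mesh blank between samples and continue only once the coumarin signal is back at baseline. Also make the standard in each block a negative peppermint sample spiked at the lowest level you intend to call positive, so that you have some evidence that a negative result means what you need it to.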